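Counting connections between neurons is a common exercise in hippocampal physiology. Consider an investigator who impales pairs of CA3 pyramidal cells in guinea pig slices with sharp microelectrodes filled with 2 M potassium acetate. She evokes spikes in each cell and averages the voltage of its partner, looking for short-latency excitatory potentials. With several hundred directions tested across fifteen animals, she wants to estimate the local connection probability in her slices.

The electrodes here are sharp and contain only potassium acetate. This matters because whole-cell pipettes, advanced under positive pressure, can spill ATP and GTP that may silence CA3 connections before recording starts. Low rates obtained that way need checking against nucleotide-free pipettes. These electrodes have no nucleotides to spill, so that check is unnecessary.

The investigator should simply divide monosynaptic connections by tested directions and give an interval that allows for clustering by animal. The result estimates connectivity in the slice, with the ordinary caveat that weak responses and cut axons cause some misses.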